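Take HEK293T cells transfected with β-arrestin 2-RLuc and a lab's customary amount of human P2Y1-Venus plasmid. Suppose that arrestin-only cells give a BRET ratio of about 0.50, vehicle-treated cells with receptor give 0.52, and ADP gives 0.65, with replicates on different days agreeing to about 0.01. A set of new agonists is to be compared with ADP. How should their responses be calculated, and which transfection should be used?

A BRET ratio combines background, recruitment before dosing and recruitment caused by ligand. Vehicle contains the first two, so the response is ligand minus vehicle. When abundant P2Y1 recruits arrestin in advance, vehicle reads high and that difference vanishes, which calls for less receptor.

Here the baseline is only 0.52 − 0.50 = 0.02, while ADP adds 0.65 − 0.52 = 0.13, far beyond the scatter. The assay already has a good agonist response. Keep the customary transfection, subtract vehicle from each new agonist, and compare the result with ADP's on the same plate.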